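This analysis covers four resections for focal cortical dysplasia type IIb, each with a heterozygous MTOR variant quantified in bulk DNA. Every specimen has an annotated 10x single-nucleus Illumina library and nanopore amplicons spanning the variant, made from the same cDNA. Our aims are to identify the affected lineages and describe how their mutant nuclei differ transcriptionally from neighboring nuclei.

Because consensus calling on barcode-matched reads can yield far more mutants than bulk DNA supports, we will produce two call sets. The permissive set will use all barcode-matched reads. The strict set will admit only molecules whose barcode and UMI were also assigned to MTOR by Illumina sequencing, which separately supports their existence.

Lineage assignments will rest solely on strict calls. Permissive calls will serve only for expression comparisons inside those lineages. Microglial carriage is disputed, so strict mutant calls in microglia will prompt DNA genotyping before any exclusion.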